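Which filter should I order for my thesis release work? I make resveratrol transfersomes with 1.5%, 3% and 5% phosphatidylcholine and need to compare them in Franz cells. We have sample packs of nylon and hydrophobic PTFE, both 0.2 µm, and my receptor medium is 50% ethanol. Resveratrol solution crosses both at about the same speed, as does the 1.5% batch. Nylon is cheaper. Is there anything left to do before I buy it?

Put every batch on both filters, and make sure the 5% is among them. Vesicles can associate with a filter and imitate slow release. This may be invisible with solution or a lean batch, yet slow a rich batch severalfold and reverse your ranking. Nor should you pick whichever filter best separates solution from vesicles, since that rewards the interference.

1. Allow about six cells per combination. Include resveratrol solution at the same concentration, made in the transfersomes' own solvent.

2. Presoak the filters in receptor medium. An hour in 50% ethanol can be enough for hydrophobic PTFE.

3. Sample for about eight hours and calculate Q = (CV + vS)/A. Here C is the current concentration, V the receptor volume, v the sample volume, S the sum of earlier concentrations and A the diffusion area.

4. Fit the straight portion of Q against the square root of time. Take the slope as the rate and square the horizontal intercept to get the lag.

5. Cut up every used filter, sonicate it in ethanol for 15 minutes and assay the resveratrol. Include the solution filters, because equal rates can conceal unequal binding.

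6. For each donor, divide the nylon rate by the PTFE rate and attach a confidence interval. If this ratio moves with lipid content beyond replicate scatter, or the batches change order, at least one filter is affecting the comparison.

7. Drop a filter that shows slower release together with longer lag and higher retention. Buy one that keeps lag and retention low for all batches. There are no established universal cutoffs.

Also assay the receptor for lipid, since vesicles that pass through or break apart can make a filter misleadingly fast. The evidence favoring PTFE is narrow, so trust your own comparison and repeat it if the drug or medium changes. Your final ranking may not carry over to skin.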